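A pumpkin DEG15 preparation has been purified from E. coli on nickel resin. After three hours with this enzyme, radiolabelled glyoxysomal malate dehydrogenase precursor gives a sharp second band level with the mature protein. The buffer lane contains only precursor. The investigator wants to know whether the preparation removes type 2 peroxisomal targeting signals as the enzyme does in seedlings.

A band's position records where a substrate was cut, and an unusually susceptible junction can dictate that position whichever protease attacks. Malate dehydrogenase precursor has such a junction.

It follows that specific DEG15, DEG15 acting as a general protease, and an unrelated protease can all produce this gel. An inactive mutant would exclude only the last. To separate the first two, we need substrates on which their predictions differ, namely thiolase and glyoxysomal citrate synthase precursors.

Therefore, mix 10 µL of each labelled precursor with 10 µL fresh enzyme. Incubate at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. Accept the pumpkin preparation only if both yield discrete mature-sized bands missing from buffer and inactive-mutant lanes.

Since solubility does not guarantee native folding, bacterial enzyme may fail despite calcium and calmodulin. These conditions remain unproven, so check them with plant-derived dimer if possible. If failure persists, test the gene by complementing a deg15 knockout plant.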